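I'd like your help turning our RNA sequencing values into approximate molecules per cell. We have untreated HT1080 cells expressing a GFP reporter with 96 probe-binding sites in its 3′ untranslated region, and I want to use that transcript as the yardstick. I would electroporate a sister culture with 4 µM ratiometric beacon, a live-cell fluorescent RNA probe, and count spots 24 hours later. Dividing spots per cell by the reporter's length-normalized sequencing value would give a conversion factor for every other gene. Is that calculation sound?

Take your yardstick count from cells loaded with 0.4–0.8 µM beacon and imaged 30 minutes to 5 hours later. In this HT1080 reporter line, 1.6–4.8 µM raises reporter mRNA and protein at 24 hours. You would be pairing a count from cells with extra RNA with a sequencing value from untreated cells, and that error would pass into every gene.

Confirming the spots by single-molecule fluorescence in situ hybridization (FISH) in the loaded cells wouldn't expose the problem, since both methods see the same enlarged pool. Imaging earlier at 4 µM is no assured fix either, as the early effect of high doses remains unsettled.

The lower dose detects transcripts equally well without noticeably altering expression. It still misses some, about a quarter of FISH spots at 5 hours with 0.8 µM, so a factor based on raw beacon counts is approximate.

Use copies of a gene = its sequencing value × reporter spots per cell ÷ reporter sequencing value. Load 0.8 µM, count at two hours, and put that number into the formula.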